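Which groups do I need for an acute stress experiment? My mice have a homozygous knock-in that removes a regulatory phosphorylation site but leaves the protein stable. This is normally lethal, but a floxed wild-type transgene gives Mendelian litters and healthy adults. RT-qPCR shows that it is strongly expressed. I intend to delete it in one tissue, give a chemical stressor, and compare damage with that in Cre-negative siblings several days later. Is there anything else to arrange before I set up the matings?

Arrange for littermates with an endogenous wild-type allele. Your Cre-negative homozygotes may be partial loss-of-function animals. A large excess of transcript can produce very little extra protein, and the mutant protein remains as a competitor. Development may need much less pathway activity than your challenge does, so apparently normal mice can die at a dose that heterozygotes tolerate.

1. Breed four groups of transgene carriers: heterozygotes and homozygotes, each with and without Cre. Make Cre-negative heterozygotes the default control, and do not pool them with rescued homozygotes. This choice matters more than anything else here.

2. Quantify total protein in the target tissue as a fold change, R, over animals lacking the transgene. The wild-type fraction in homozygotes is roughly (R − 1)/R, so total protein must double just to reach a heterozygote's nominal half. Never substitute the mRNA ratio. The estimate assumes unchanged mutant protein abundance, so also compare stress-induced phosphorylation and a downstream response, such as CHOP induction for eIF2α.

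3. Try the intended dose in a pilot with all four groups, monitoring frequently and applying humane endpoints. Run it for the whole planned period, because incomplete rescue can simply delay the damage. For liver, follow serum ALT and AST, TUNEL, and cleaved caspase-3.

4. Choose a collection time ahead of the most vulnerable group's decline. For tunicamycin in eIF2α S51A mice, 24 hours or earlier is a sensible start, while waiting three days could leave you without homozygotes. Later collection calls for piloting a lower dose.

5. Use rescued homozygotes as controls only if signaling, injury, and survival all match the heterozygotes'. Otherwise your original design compares two impaired groups and underestimates the pathway's role.

The evidence behind this is limited, protein shortage is the likely but unproven cause, and nobody knows what fraction is enough. Your line may pass the pilot, and even if it fails, those mice may remain adequate controls for unstressed work.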